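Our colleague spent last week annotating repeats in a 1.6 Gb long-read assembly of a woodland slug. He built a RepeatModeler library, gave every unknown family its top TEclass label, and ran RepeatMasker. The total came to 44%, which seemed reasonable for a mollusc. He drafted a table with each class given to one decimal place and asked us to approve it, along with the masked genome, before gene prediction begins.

The main omission is a dedicated tandem search. Library discovery is aimed at interspersed elements, and RepeatMasker's internal search at short units, so most tandem sequence can pass unnoticed behind a believable total. The gap can reach tens of percentage points, although evidence on how often is sparse and a tandem-poor slug would gain little. We recommend the following revision.

1. Confirm that LTR discovery was enabled and that curated Dfam families for the clade were included. Otherwise, rebuild the library and rerun RepeatMasker.

2. Make a working copy with interspersed repeats hardmasked, to keep them out of the next search.

3. Run standalone Tandem Repeats Finder on it, one job per scaffold, with `2 7 7 80 10 50 500 -d -h -l 10`. This is the step most likely to change the answer. Repeat one chromosome with the maximum period at 2000, and retain that setting if it covers appreciably more.

4. Convert the output to zero-based BED and merge it, because arrays are often listed under several periods. Take the union with the RepeatMasker intervals and divide its length by assembly length. List the extra tandem bases on a separate line.

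5. Apply that union to the original FASTA with `bedtools maskfasta -soft`, and predict genes from this file.

6. Replace the decimal class figures with ranges from his pipeline and an independent one such as HiTE, which favors intact elements. Agreement on the interspersed total does not validate the classes. Forcing labels onto unknown families can inflate a class, so those labels should be marked provisional.

Before approval, we would like self dot plots showing whether unmasked sequence is still periodic, and separate chromosome tracks for tandem and interspersed density. He should tabulate unplaced scaffolds apart and check long, repeat-poor ones for bacterial origin before counting them. He should also verify that transcript-supported coding exons mostly escape the new mask, since a benefit to gene models has not been established.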